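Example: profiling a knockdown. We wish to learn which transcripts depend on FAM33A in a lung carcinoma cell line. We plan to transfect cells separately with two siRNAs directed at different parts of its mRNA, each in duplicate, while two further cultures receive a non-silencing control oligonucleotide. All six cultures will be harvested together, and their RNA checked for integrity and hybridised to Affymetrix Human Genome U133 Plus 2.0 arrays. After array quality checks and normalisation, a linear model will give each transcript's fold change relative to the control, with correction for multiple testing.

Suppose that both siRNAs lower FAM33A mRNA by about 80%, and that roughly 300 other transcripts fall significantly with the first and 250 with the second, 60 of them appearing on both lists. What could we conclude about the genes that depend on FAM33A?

Only 60 transcripts are shared, although both siRNAs deplete FAM33A equally and should therefore have much the same consequences. With duplicates, some real targets will narrowly miss one list, but each siRNA can also act like a microRNA, repressing hundreds of transcripts whose 3' UTRs match its seed. That could explain most of the 430 unshared changes, and the non-silencing control, having a different seed, cannot correct for it.

The shared 60, against roughly five expected by chance, are therefore our credible candidates for FAM33A dependence. We should check the unshared transcripts for seed enrichment and for similar trends with the other siRNA, then confirm candidates by rescue with siRNA-resistant FAM33A.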